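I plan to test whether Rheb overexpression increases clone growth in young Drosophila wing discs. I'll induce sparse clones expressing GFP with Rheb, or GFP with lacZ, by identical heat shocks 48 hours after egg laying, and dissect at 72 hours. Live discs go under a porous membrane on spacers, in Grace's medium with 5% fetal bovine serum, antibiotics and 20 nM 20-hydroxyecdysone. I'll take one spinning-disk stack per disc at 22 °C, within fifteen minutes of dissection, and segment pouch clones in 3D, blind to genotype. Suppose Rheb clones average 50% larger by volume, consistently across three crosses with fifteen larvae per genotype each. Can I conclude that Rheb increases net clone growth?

The main question is whether anything besides Rheb could produce that volume difference. Your medium is biologically active, since serum can influence insulin and TOR signalling and ecdysone affects disc growth. But the clones have had 24 hours in the larva and at most fifteen minutes in culture. Disc cells take many hours to double, so that exposure cannot supply 50% more growth. Osmotic changes are faster, but both genotypes share the medium, and there is little reason to expect selective swelling on that scale.

The membrane could flatten the tissue, which would matter for projected area, but you use spacers and measure volume. Heat shock can briefly disturb proliferation, and expressing extra protein has a cost, but the shocks are identical and your controls also carry GFP and a second transgene. Sparse induction makes clone fusion uncommon, and a single stack leaves no time for light damage to alter growth.

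Rheb could also increase GFP production, making clones brighter and their outlines slightly wider. However, a 50% volume increase requires about 14% more in every dimension, or 22% more width at constant height. For a clone several micrometres across, that means moving the whole boundary outwards by roughly half a micrometre or more, which is more than a modest brightness difference should do with ordinary segmentation of unsaturated images. Blinding deals with selection bias, and agreement across three crosses argues against an unusual vial or a few exceptional larvae.

Larger volume could reflect bigger cells, more cells or better survival within clones, but all of these count towards the net growth you are claiming. I see little risk that the procedure would create this result. Go ahead as planned, and if you get it, conclude that Rheb overexpression increases net clone growth in the young wing pouch.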